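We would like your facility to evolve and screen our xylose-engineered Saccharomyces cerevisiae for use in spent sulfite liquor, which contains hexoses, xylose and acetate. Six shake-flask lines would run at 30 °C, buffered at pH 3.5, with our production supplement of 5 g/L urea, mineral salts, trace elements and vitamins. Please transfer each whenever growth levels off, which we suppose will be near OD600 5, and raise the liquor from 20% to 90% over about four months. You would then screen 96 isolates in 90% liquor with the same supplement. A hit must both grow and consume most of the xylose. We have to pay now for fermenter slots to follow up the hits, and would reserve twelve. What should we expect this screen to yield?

Will four months produce better growth in liquor? I think it probably will, since six lines under gradually rising stress give tolerance plenty of opportunity to evolve.

Could nutrition or pH drift spoil that? I see little reason to think so. Urea supplies ample nitrogen, the vitamins should supply the biotin needed to use it, and the medium is buffered.

Does growth imply xylose use? Here I have doubts. With a pKa of 4.76, acetic acid at pH 3.5 is 1/(1 + 10^(3.5 − 4.76)), or about 95%, undissociated. It enters cells and costs ATP to counter. Rapid hexose fermentation can meet that cost much more readily than the usually slower xylose flux, so I would expect xylose use to fail first as the liquor strengthens.

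Wouldn't waiting for the plateau select for xylose use anyway? It would if cells were growing on xylose before transfer. But assuming 0.4 g/L biomass per OD unit, OD 5 represents 5 × 0.4 = 2 g/L, requiring only 2/0.1 = 20 g/L hexose at a fermentative yield of 0.1 g/g, and less with respiration. Strong liquor could plausibly supply that. The plateau may therefore mark hexose exhaustion, with every transfer looking healthy while the xylose goes untouched. Costly xylose pathway expression could even decline.

Would screening 96 isolates rescue this? I doubt it, because they will be close relatives from six populations under the same selection, and are likely to succeed or fail together.

What do I expect, then? I expect many isolates that grow in 90% liquor but few, quite possibly none, that consume most of the xylose. I am moderately confident, lacking your liquor's composition, and would not pay for twelve slots. I would reserve two, and measure residual xylose from the first passages so that transfers can wait for its consumption if the plateau comes first.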